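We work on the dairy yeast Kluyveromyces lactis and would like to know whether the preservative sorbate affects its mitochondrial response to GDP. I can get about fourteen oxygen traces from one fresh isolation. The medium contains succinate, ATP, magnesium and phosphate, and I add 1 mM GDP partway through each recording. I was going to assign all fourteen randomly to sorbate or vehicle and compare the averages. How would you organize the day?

I would first establish whether your control response stays constant. In baker's yeast mitochondria, GDP can more than double respiration in the first aliquot, yet lift it by only a quarter in later ones, and that weaker response lasts for hours. Whichever group drew the first slot would have an inflated mean despite randomization. This is known from just one strain in one laboratory, so neither the pattern nor its size can be assumed for your species.

Start each isolation with an untreated GDP recording that you have already decided to present separately. Add ATP before succinate, note the time since isolation, and score each recording as the GDP rate minus its baseline. From 15–30 minutes later, run vehicle until two successive scores agree within your usual measurement error. Waiting alone is not known to suffice.

Next, interleave sorbate and vehicle in balanced order, saving one aliquot for a closing vehicle check. Compare only these stable-period recordings, and let their scatter guide replication. If the opening response matches later controls across several isolations, your original design is reasonable for future work.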